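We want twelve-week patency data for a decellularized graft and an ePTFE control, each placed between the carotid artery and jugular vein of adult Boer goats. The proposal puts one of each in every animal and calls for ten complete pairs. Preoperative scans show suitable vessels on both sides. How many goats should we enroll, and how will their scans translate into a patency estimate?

Start with what produces a twelve-week observation: the goat must survive, which requires adequate drainage of its head. Either material can narrow the receiving jugular. One graft leaves a healthy jugular in reserve. Two leave only collaterals, which may not suffice, so brain edema can develop in about four weeks.

It follows that we should implant one graft per goat, randomizing material and side. We should also scan both veins weekly, seek prompt veterinary review for bilateral narrowing despite good flow, and treat head swelling or neurological signs as emergencies.

Suppose pairing is unavoidable. If a fraction p of N goats is lost, n = N(1 − p) remain, so N = n/(1 − p). Provisionally taking p as one third, ten pairs require fifteen goats, with neurological humane endpoints agreed beforehand.

Those losses selectively remove stenosed grafts. Dividing open grafts by surviving grafts therefore overstates patency, so recalculate using all implants.

The value of p is poorly known, and laboratories disagree. Check it by following a few goats past week four first.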